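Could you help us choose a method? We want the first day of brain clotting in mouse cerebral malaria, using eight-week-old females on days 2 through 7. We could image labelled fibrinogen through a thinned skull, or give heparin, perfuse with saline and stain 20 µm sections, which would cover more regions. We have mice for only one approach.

Your second option rinses the specimen before anything is counted. Rinsing selects for attachment, so loosely held targets go unrecorded. Deer parasite surveys have a similar trouble: one worm's nodules stick to the hide, while another's stay on the carcass and are missed by anyone searching hides alone.

In your model, the earliest coagula drift and dissolve. They are visible in living mice on day 3, when perfused sections show little. Heparin and flushing would probably remove them, putting onset several days late.

Choose live imaging, without heparin. Inject 100 µL of fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours beforehand. Image four to six cortical sites, with 15–45-minute recordings, alongside uninfected controls. Score moving coagula separately from fixed occlusions, and sample earlier if day 2 is already positive.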